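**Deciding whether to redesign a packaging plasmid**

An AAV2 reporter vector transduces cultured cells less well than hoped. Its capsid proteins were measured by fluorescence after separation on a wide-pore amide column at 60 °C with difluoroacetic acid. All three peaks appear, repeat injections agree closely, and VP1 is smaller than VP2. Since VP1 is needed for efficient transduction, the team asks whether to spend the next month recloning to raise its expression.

**Possible cause.** The VP1 shortage may have arisen during measurement. A hot amide column retains these proteins less strongly, and part of VP1 gets integrated with VP2. The apparent VP1:VP2 ratio can drop to about half, reproducibly, while all three peaks remain visible.

**Action.** Hold the cloning and reinject retained material at 25 °C, using a shallow gradient and allowing for later elution. Compare it with runs at 45 and 60 °C, watching recovery and carryover. If cooling adds to VP1 roughly what it removes from VP2, overlap was distorting the result.

From the best resolved trace, divide each area by the protein's tryptophan count and scale the results to total 60. Cross-check by intact mass spectrometry. If overlap remains and you cannot check it, report the two proteins together, which leaves a VP1 shortage unproven.

**Decision.** Consider recloning only if VP1 remains low beside a well-performing lot run under the same cool conditions. Neither detector gives absolute composition, and the evidence for 25 °C is limited, so verify resolution on your own column.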